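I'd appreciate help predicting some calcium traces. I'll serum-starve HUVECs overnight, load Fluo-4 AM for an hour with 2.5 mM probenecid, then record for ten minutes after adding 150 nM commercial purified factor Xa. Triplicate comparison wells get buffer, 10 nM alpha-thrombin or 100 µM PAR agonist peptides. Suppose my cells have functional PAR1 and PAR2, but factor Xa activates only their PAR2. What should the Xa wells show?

With purified factor Xa at 150 nM, the detail to consider is trace thrombin. Even 0.1% contamination would supply 0.15 nM, which could add some PAR1 signal. That would matter if you were using these traces to establish which receptor Xa uses, and a thrombin inhibitor such as hirudin would then be appropriate. Here you have taken PAR2 selectivity as given, and a little thrombin could only add to a response that is already expected.

The Xa wells should show a clear, transient rise in Fluo-4 fluorescence. PAR2 couples through Gq and phospholipase C to release stored calcium, so it needs no help from PAR1. Xa cleaves the receptor relatively inefficiently, so expect a slower onset and probably a lower, broader peak than with thrombin or the PAR2 peptide. As a rough guide, the signal should peak within tens of seconds to a couple of minutes, then decline towards baseline, perhaps with a small plateau from calcium entry. Buffer wells should stay essentially flat, while thrombin and both PAR1 and PAR2 peptides should give prompt peaks.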